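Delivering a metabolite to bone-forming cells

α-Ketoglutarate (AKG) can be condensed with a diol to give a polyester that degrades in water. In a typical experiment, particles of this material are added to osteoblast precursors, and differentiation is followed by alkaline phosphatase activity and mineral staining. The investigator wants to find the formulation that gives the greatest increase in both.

The diol can determine whether differentiation rises or falls, because cells ingest the particles and receive both building blocks. Designing for slow hydrolysis favors 1,10-decanediol, whose particles hinder differentiation and intensify inflammatory responses in macrophages. Design for cell tolerance instead. Melting AKG with equimolar 1,8-octanediol at 120 °C for 36 hours under vacuum yields a polyester that stimulates differentiation and scarcely affects macrophage cytokines. Smaller, more hydrophilic particles do better still. Knowledge extends only to these two diols, so always compare against untreated, diol-only and size-matched PLGA cultures.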